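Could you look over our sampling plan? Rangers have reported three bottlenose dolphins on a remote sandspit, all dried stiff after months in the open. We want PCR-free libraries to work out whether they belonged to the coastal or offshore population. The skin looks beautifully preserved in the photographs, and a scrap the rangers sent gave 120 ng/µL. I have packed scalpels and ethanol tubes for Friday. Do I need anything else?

Taking skin in ethanol and judging it by yield is the standard routine, but a concentrated extract from a mummified dolphin can be badly fragmented. Sheltered muscle may hold longer DNA, so add bags and a cooler.

Alongside each skin sample, cut deep back muscle and store it at −20 °C with no ethanol, since freezing tends to preserve its integrity better. Expect weak, variable yields, and collect several extractions' worth. The advantage has not appeared in every lab, so compare both tissues by automated electrophoresis before choosing your library input.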